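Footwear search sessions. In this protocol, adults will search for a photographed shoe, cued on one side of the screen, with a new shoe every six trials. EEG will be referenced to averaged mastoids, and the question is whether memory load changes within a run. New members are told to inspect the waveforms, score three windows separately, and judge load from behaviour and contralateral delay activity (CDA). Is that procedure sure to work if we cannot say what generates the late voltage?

Yes, for judging load it works whichever source is responsible, because the conclusion rests on other measures. In adults searching repeatedly for a photographed object, voltage at 475–700 ms is generally negative and moves upward, while response times, errors and CDA amplitude go down. Scoring it as an ordinary late positive component would suggest mounting load just as the task gets easier.

The procedure does not identify the source. A diminishing negative slow wave is one candidate, and a recognition positivity or prolonged N400 effect on top of a steady negativity is another.

1. Align epochs to the cue and subtract the mean of the preceding 200 ms. This gives all windows a common baseline.
2. Average presentations 1, 2, 3–4 and 5–6 separately. This keeps the first sight of a shoe distinct from early and later repeats.
3. View Fz, Cz and Pz, and draw scalp maps for each stimulus type. Sign and distribution show whether the wave resembles the usual late positivity, which a difference score cannot do.
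4. Measure mean N2 voltage at Cz over 200–250 ms and mean N400 voltage over 350–450 ms. The N400 is most negative when a photograph first appears, so one broad window would blend its repetition effect with the later change.
5. Measure mean voltage at Cz over 475–700 ms and describe its rise simply as a voltage change. Sources add at the scalp, so less negativity and more positivity can look identical.
6. Calculate response time, accuracy and CDA for each group of presentations. For CDA, subtract ipsilateral from contralateral voltage at PO7/8 and P7/8 over 300–1000 ms. This step matters most, because CDA indexes visual working memory storage.
7. Write the load conclusion from step 6. Expect quicker, more accurate searches with a smaller CDA, and report that combination as strong evidence against load growing within a run.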